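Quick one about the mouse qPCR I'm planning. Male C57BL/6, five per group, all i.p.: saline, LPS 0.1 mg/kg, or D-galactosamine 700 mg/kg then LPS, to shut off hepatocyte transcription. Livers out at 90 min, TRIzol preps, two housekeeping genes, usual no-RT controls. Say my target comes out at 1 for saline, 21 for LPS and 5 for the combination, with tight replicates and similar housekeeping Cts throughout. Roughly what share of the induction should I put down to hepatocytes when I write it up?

Galactosamine is useful here because hepatocytes metabolise it avidly and trap their uridine nucleotides. At 700 mg/kg, UTP falls steeply within roughly half an hour, stalling their RNA synthesis while Kupffer and endothelial cells carry on largely unaffected. The induction you lose is therefore a reasonable estimate of the hepatocyte contribution.

I did wonder about cell death, since this combination is also a standard way to cause liver failure. But that injury needs TNF to rise and then drive apoptosis, and it usually becomes substantial at roughly five to six hours. At 90 minutes, TNF is only around its peak and the hepatocytes should still be intact. Explaining your drop through cell loss would take extensive destruction hours ahead of schedule. Your steady housekeeping Cts also fit with intact RNA, and they are expected despite the block because those transcripts are generally long-lived.

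For the calculation, subtract the baseline first. LPS adds 21 − 1 = 20 units, and with galactosamine it adds 5 − 1 = 4. The blocked portion is 16 out of 20. The remaining fifth covers non-parenchymal cells plus any hepatocyte transcription that escaped the block, so keep the figure rounded.

I'd write that about 80% of the LPS induction at 90 minutes was galactosamine-sensitive, indicating that hepatocytes account for roughly four fifths of the response.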